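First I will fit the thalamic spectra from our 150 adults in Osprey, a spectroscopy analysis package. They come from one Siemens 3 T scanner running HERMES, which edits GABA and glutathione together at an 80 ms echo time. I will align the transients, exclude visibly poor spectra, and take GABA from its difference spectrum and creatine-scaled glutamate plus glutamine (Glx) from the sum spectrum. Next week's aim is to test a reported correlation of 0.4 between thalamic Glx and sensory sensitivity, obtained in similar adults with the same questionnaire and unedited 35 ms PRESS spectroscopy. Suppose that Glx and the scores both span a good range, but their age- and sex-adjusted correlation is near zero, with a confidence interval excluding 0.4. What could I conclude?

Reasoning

With 150 adults, a correlation near zero has a 95 percent interval of roughly plus or minus 0.16, so sampling error would be a poor explanation for missing a true 0.4. Similar participants, the same questionnaire and a good spread of scores also make population differences or restricted range unconvincing. Adjusting for age and sex could remove some association, but they would have to drive both variables strongly to erase it.

What concerns me more is whether the two Glx measurements rank people alike. Glutamate and glutamine are coupled spin systems whose multiplets change shape and lose signal between 35 and 80 ms. The GABA editing pulse near 1.9 ppm also perturbs their neighbouring resonances, so the HERMES sum is not an ordinary unedited spectrum. An appropriate Osprey basis set models the pulses, but cannot recover lost signal or remove individual differences in relaxation. Short-echo PRESS, meanwhile, contains more macromolecular background. The two estimates can therefore carry different mixtures of glutamate, glutamine and fitting error, especially in the thalamus, where lines tend to be broad.

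A constant scaling difference would leave the correlation untouched, but errors that vary between people would shrink it. If HERMES Glx correlated with PRESS Glx at 0.3, and related to sensitivity only through that shared part, the expected correlation would be 0.3 times 0.4, or 0.12. That could easily produce the supposed result even if the original association were correct. Those numbers are illustrative, as results on how well such estimates agree differ between labs, and the actual agreement here is unknown. A wide Glx range does not settle it, since error also widens a range, and clean-looking spectra do not establish agreement.

I would conclude that creatine-scaled Glx from the HERMES sum shows little or no linear association with sensory sensitivity in this sample. I am fairly sure that this alone would not refute the PRESS finding. Calling it a failed replication would require evidence that both sequences agree closely in the same people's thalami.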